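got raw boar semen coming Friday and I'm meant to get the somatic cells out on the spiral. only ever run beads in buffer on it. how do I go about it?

Wash and dilute it first, because raw semen is too concentrated and its gel will block the channel. Expect larger somatic cells at the inner outlet and most sperm at the outer.

1. Before Friday, run roughly 5 and 10 to 15 µm beads in a boar extender such as BTS, and find the flow rate that separates them best.
2. Remove the gel through a semen filter or gauze, check count and motility, and dilute 1:1 in temperature-matched extender. Let it cool slowly to room temperature, keeping it above 15 °C to avoid cold shock.
3. Spin at about 500 g for 10 minutes, resuspend at around 10 million sperm/mL and strain at 40 µm.
4. Prime with extender, clear any bubbles and try small aliquots at your bead flow rate and 20% either side, collecting once flow is steady.
5. Count both cell types in the input and both outlets, using a nuclear stain, and recheck motility.
6. Run the rest at the best setting, then flush immediately.

If too many sperm exit on the inner side, dilute that fraction and rerun it. If somatic cells follow the sperm, wash again and give it a second pass. Healthy boars may have very few somatic cells, so spiking a test aliquot with pig leukocytes makes removal easier to measure.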